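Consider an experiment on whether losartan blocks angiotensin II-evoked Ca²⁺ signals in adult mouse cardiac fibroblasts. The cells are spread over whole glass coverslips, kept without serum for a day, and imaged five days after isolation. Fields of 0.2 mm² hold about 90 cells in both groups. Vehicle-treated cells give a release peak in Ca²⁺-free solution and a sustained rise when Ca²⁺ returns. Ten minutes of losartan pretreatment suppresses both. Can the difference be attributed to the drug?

Weak signals in these cells can reflect how they were plated. Grown sparsely on glass for about five days, they become myofibroblast-like, release less Ca²⁺, and may lose measurable entry. Seeding in a small drop helps when local density would otherwise fall below a working target of about 300 cells/mm².

Here, 90 cells in 0.2 mm² is 450 cells/mm² in both groups, and the controls show both responses. The plating needs no change. Compare peaks and sustained rises across independent isolations as usual, and read the suppression as an effect of losartan.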